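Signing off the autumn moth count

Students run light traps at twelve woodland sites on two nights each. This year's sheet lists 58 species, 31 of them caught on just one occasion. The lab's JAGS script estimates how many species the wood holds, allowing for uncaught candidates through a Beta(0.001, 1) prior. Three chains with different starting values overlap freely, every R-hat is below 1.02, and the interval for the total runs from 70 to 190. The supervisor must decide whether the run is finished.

Over half the species were caught only once, so many were probably missed. Sticky inclusion indicators and extreme richness R-hat are a concern in nearly complete inventories, which this is not.

1. Accept convergence in the ordinary way, because separately started chains move freely and agree.
2. Stop the run, because more iterations will not narrow uncertainty that comes from limited trapping.
3. Report the 58 species and the whole interval as evidence that more remain. Avoid quoting a firm total, because estimates from such thin records often run high.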